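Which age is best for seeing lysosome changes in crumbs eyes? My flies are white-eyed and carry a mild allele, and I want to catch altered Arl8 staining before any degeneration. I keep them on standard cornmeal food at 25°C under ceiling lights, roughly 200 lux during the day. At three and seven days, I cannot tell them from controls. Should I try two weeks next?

Raise the daytime brightness before waiting longer. The change is light-dependent, and 200 lux may be about tenfold too low, though nobody has established the minimum. Use 2,100–2,500 lux at vial level for 12 hours daily and dissect after five days. Keep nights dark, since continuous light makes controls form clusters and hides the difference. With that cycle, your mutant should retain intact retinas for ten days. If controls lack Arl8 rows and rarely have clusters, suspect inadequate light. Other mutants can degenerate under this regime, so pilot their exposure and inspect rhabdomeres with phalloidin.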